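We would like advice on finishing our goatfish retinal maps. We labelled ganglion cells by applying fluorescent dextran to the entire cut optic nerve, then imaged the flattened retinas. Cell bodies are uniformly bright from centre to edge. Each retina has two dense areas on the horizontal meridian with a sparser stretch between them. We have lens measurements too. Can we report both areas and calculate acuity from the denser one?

The usual approach is to map the counts and convert the peak to acuity, and its flaw is that unlabelled cells go uncounted. That matters when thick vitreous shields the meridian from cresyl violet, making a streak look like separate low patches. Your label arrived through the axons and is equally bright throughout, so that problem does not apply. Go ahead with the retinas you have.

Sample roughly 200 locations per retina, seeking a coefficient of error below 0.1. Cover both dense areas again with the grid size halved, and take the greatest density as D, in cells/mm². Make no amacrine deduction, since those cells send no axons into the optic nerve.

Next, obtain focal length f by multiplying the lens radius in millimetres by 2.55. The angle covered by one retinal millimetre is a = arctan(1/f), in degrees, and resolving power is √D/(2a) cycles/degree.

Report both areas, as they recur in well-labelled tissue. Present the acuity as an anatomical figure that the fish's behaviour will probably fall somewhat short of.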